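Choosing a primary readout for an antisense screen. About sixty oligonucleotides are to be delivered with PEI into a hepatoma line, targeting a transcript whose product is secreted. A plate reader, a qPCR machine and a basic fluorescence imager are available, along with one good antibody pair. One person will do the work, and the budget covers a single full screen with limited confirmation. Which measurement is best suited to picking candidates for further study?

Use target RNA by RT-qPCR, assuming your oligos are designed to recruit RNase H. An ELISA is easier, but oligo/PEI complexes can reduce secretion regardless of sequence, and with limited confirmation you can't afford a shortlist full of those false hits.

I would run it this way:

1. Pilot the delivery first. Use a known active oligo if you have one, and try roughly 10, 30 and 100 nM. Choose the lowest dose giving clear knockdown while a negative control leaves RNA and cell number alone.

2. Screen at that dose in triplicate, with one replicate on each of three 96-well plates and positions shuffled. Each plate needs untreated wells, PEI alone, the positive control and at least two non-targeting oligos matched for length and chemistry.

3. Change the medium at 24 hours and harvest at 48. Freeze the supernatants at minus 80 °C, and image the wells for cell loss before lysis.

4. Use direct lysis and one-step RT-qPCR to keep the work manageable, with two reference genes checked in the pilot. Place the amplicon outside the oligo binding sites where possible, because carried-over oligo can interfere and mimic knockdown.

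5. Rank against the non-targeting controls. Flag wells whose reference genes come up more than about a cycle late, as these may reflect toxicity.

6. Run the ELISA on saved medium from the best eight to ten and the controls. Take three to five with matching RNA and protein reductions into a fresh dose response, measuring an unrelated secreted protein such as albumin if you can.

ELISA becomes the better primary readout if the oligos block translation, since RNA may then stay unchanged. It is also the fallback if qPCR for every well is unaffordable. In that case, normalise to cell number and freeze lysates so you can check the hits. Either way, aim to finish with two active oligos against separate sites.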